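An optical instrument cannot separate a target from other material that answers at the same wavelength. Microbiologists meet this when estimating dipicolinic acid from the ultraviolet absorbance of boiled spore extracts. Unidentified substances can make deficient mutants look normal, so each preparation needs an unboiled control and confirmation by a more specific assay.

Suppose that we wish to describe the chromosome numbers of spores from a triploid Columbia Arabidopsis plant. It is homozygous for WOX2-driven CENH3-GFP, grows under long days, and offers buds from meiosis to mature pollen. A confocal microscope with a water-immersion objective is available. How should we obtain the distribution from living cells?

These cells will also be measured whole, with whatever else in them emits green. Centromeres correspond to the acid, and the interfering substance to an autofluorescent dot that meiocytes, tetrads and young microspores can contain. Pooling ages could create a false class of one-chromosome spores, because the youngest have no WOX2 labelling yet. Unlike the bacterial background, this one can be escaped by waiting, since it clears at the mid-uninucleate stage.

Accounts from different laboratories are mixed, so establish the timing with nontransgenic and diploid reporter bud series, imaged identically. Then take only late uninucleate spores: enlarged, vacuolate, and showing reporter dots in one decondensed nucleus. Reject cells with mitotic doublets or condensed pollen nuclei. Count through the entire nucleus in three sets of at least 100, expecting a peak at seven to eight.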